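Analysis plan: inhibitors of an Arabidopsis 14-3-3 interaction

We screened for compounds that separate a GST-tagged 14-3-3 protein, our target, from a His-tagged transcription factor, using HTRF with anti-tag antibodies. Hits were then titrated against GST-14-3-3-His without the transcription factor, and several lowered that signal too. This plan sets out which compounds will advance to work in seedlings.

Retain every hit that lowered the GST-14-3-3-His signal until it has been titrated against His-GST at the same protein concentration, with identical antibodies and buffer. The existing control contains the target, so real binders may respond there even without the transcription factor.

Reject compounds that inhibit His-GST at concentrations comparable to the primary assay. If His-GST stays flat, measure binding to GST-free 14-3-3 by thermophoresis or surface plasmon resonance. These compounds remain only candidates until tested, because evidence for this pattern is thin and aggregation or denaturation could also produce it.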